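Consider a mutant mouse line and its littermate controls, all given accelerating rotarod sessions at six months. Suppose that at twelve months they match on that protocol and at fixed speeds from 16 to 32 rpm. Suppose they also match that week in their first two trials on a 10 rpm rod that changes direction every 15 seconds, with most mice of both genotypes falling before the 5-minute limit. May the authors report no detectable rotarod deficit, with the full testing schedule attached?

Start from how a match can arise. A mouse falls when the task exceeds what it can do at that moment. Two genotypes can therefore have equal latencies either because their abilities are similar or because the task, for animals with that history, fails to separate them.

The second case occurs in rotarod-experienced Pgc1α SINE knockouts, which equal their practised controls at fixed speeds but are impaired when the rod unexpectedly starts reversing. Hence a null from experienced mice is incomplete when it rests only on the standard protocols. Completing it takes a task that is demanding and new, given at about the same age.

Now apply those conditions to these data. The direction-changing trials are the animals' first, so the task is new. Most mice fall before the limit, so it is demanding and has room to show a difference. It takes place in the same week, so age is matched. The genotypes still agree.

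Every condition is met, and no further test follows from the argument. The authors should report no detectable rotarod deficit, with the schedule attached, as they propose.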